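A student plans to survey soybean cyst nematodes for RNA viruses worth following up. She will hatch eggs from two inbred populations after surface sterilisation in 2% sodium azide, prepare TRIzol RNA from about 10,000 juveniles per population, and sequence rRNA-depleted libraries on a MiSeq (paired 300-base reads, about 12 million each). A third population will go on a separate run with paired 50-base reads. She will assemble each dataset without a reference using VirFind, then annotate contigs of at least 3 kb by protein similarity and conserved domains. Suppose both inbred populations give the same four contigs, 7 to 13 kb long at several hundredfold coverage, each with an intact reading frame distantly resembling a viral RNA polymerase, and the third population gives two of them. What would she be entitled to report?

The first thing I would weigh is whether library preparation or assembly could have invented these sequences. Reverse transcription and PCR can join unrelated fragments, and assemblers can misjoin repeats. Those errors rearrange existing sequence, though, and would hardly create kilobases of open reading frame resembling a viral polymerase. They would also have to produce the same four contigs in separate assemblies at several hundredfold coverage, then two of them again with a different run and read length. A local misjoin or missing end is plausible, but wholesale invention is not.

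Real RNA could also come from something other than the nematodes. Azide suppresses surface microbes without destroying their RNA, TRIzol extracts whatever accompanies the juveniles, and rRNA depletion enriches foreign transcripts along with the host's. However, at 300-fold coverage a 10 kb contig needs roughly 10,000 reads, about 0.1% of a library. That is a lot for residual surface material or reagent contaminants to contribute against 10,000 hatched juveniles. Index misassignment is normally too slight to give similar coverage in both inbred libraries, and cannot explain the separate run. A look for substantial fungal, plant or protist reads would help reveal any alternative host.

Finally, TRIzol can carry over a little DNA, and viral sequences sometimes reside in host genomes. Such insertions are usually fragmentary or disrupted, so four long, intact, abundant sequences fit RNA viruses much better.

She can report four putative novel RNA viruses associated with soybean cyst nematode juveniles, all detected in both inbred populations and two also in the third, with the nematode as their likeliest host. The other two are simply undetected in that population, particularly as short reads may assemble below her 3 kb cutoff, so she should map those reads to all four contigs. All merit follow-up by RT-PCR on fresh material with no-RT controls, end mapping and strand-specific detection before she claims complete genomes or replication.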